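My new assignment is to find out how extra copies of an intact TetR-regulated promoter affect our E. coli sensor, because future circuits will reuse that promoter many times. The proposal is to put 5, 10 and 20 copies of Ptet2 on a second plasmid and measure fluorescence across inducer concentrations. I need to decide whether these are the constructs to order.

The shifts in such curves arise because added promoters compete with the reporter's promoter for TetR. With less repressor available at the reporter, uninduced output rises and fold induction falls.

If I wanted the strongest decoy, I would choose bare operators, which change output more than promoters carrying the same number of sites. Trouble comes from treating one design as a substitute for the other. But my question is about extra intact promoters, so they are what I should add. Bare operators would overstate the effect I am meant to measure.

I will keep the repeat unit and vector constant and estimate sites per cell as repeats × operators per repeat × plasmid copy number. My zero will be the sensor with the empty vector, since that alone can alter output and growth. After passaging, I will confirm array lengths by restriction digest, then compare leak, fold induction and, for curves that are not nearly flat, the midpoint.

I am ordering the three Ptet2 arrays as proposed.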